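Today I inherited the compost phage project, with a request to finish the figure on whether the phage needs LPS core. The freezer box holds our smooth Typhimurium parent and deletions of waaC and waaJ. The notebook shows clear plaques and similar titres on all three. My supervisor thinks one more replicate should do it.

Another replicate won't settle this, because both mutants have also shed their O-antigen. With that cover gone, the phage could be using a protein it never reaches on the parent. I could get these same plates even if normal infection absolutely required a core sugar.

I need an altered core on a cell that stays smooth. I'll knock out waaB to drop the branch galactose, check by silver stain that the ladder matches the parent's, and complement it. I'll also make ΔwaaL, so the truncations have a rough reference with a whole core. Their titres get divided by its titre, and the smooth strains' titres by the parent's.

Plaques can hide weak binding, so I'll measure adsorption on everything. I'll try 0.01 phage per cell for 20 minutes, tune that on the parent, and take 1 − (supernatant titre / cell-free control titre).

If ΔwaaB resists and its complement is sensitive, the figure will say that the galactose is required. If ΔwaaB is sensitive, I can call only that sugar dispensable.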